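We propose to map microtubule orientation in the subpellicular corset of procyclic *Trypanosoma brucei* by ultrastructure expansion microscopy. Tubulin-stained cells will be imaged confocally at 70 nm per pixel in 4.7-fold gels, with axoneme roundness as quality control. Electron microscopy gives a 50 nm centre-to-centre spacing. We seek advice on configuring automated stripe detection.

Your only scale factor describes the gel, while your target is a protein lattice. Numbers carried between materials assume that the second behaves like the first. Likewise, all-DNA rules overestimate strand displacement speeds on peptide nucleic acid, probably in part because its pairs are harder to break. Here, a detector tuned to 50 × 4.7 = 235 nm would sit too low and discard good patches.

This corset repeats at about 300 nm, an apparent sixfold expansion, even when cell length and round axonemes agree with the gel. Composition is the probable reason. Please Fourier-transform about ten flat patches, search 190–470 nm, and confirm that the dominant band alone reproduces the stripes. Then centre the detector on your measured mean, allowing roughly 240–380 nm.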